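Dear student,

Things that are supposed to be silent often retain enough activity to mislead us. Fly researchers mark nerve terminals with a green reporter meant to stay off until a genetic driver activates it. Limited observations suggest that it can stain one brain region regardless, possibly through leaky expression, creating false terminals. Its silence has to be tested in flies without a driver.

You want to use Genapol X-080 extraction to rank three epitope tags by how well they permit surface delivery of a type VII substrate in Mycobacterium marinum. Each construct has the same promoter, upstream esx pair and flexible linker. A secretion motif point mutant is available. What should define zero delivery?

Your ranking also needs something to be silent, and a small alteration may leave it active. The motif mutant resembles the undriven reporter, and its extract resembles that brain region. But where flies gain false signal, you would lose real signal by subtraction, perhaps rejecting three good tags.

For one substrate, at least, changing the motif tyrosine stops release into the medium yet leaves Genapol extractability about normal. The mechanism is unresolved.

I would therefore delete both esx genes from each construct, since that can clear both fractions. Keep the promoter, ribosome-binding site, motif and tag. Use each deletion as zero only once you see substrate in whole cells and none in its supernatant or extract.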